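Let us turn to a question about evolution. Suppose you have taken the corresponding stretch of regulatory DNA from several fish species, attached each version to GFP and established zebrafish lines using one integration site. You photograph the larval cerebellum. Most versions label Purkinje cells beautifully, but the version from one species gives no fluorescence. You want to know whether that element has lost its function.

The customary move is to check the insert, point to the glowing sister lines and declare a loss of function. The flaw is that fluorescence requires both a working element and cells for it to work in. If this line fails to make Purkinje cells, loses them or turns them into something else, you get the same dark picture. Using one integration site does not rule that out, and photographing more larvae just repeats the ambiguity.

So stain the dark line for GFP together with parvalbumin 7, a Purkinje cell marker that does not depend on your transgene. Take about ten larvae, include a glowing line of the same age, and image the whole depth of the cerebellum.

If you see a normal Purkinje layer without GFP, you may report no detectable activity in zebrafish at that stage. If the marker has disappeared too, and the stain demonstrably worked, your result is inconclusive. Try a second marker and a fresh founder before you draw an evolutionary loss on your tree.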